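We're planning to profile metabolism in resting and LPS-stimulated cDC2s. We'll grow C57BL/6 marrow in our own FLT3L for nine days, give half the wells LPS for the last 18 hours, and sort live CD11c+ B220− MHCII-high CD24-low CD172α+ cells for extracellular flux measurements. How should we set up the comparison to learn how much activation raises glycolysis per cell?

Make sure both arms contain the same cell type. About half of your resting gate can be CD115+ CX3CR1+ DC-lineage precursors, which take up more antigen than cDC2s but prime poorly. LPS sharply reduces that population, so an apparent metabolic shift could reflect changed composition.

Add CD115, CX3CR1 and CD83 to the panel, and record subset frequencies in both arms, as your FLT3L may give different proportions. Sort CD115− CX3CR1− cells, noting how many are mature (CD83+). Then plate equal numbers and compare glycolysis between the resting and stimulated double-negative cells.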